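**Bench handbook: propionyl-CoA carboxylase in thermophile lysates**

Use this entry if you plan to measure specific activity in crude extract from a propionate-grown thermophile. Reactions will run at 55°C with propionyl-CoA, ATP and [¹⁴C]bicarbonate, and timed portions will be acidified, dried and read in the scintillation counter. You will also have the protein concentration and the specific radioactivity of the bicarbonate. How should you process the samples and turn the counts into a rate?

Hot assays of this enzyme in thermophile extract can mislead when only CoA thioesters are measured, since any free methylmalonate goes unseen. Acid-stable counting includes the fixed carbon whether or not it is attached to CoA, so the standard procedure applies.

1. Prepare complete reactions alongside controls lacking propionyl-CoA or ATP. Crude extracts can fix bicarbonate by other reactions, and the controls reveal that background.
2. Warm the mixtures to 55°C in capped tubes, then start the reaction. Prewarming gives a steady temperature from the outset, and caps limit the escape of labeled carbon dioxide.
3. Withdraw equal portions at zero and at several early times. A short series lets you find the initial rate before substrate runs low.
4. Stop each portion in acid, in a hood approved for radioactive work. Acid ends the reaction and converts unused bicarbonate to carbon dioxide, which must be trapped according to local rules.
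5. Dry the portions, redissolve them and add scintillant. Leftover bicarbonate would be counted as product, so confirm that the zero-time sample is near background.
6. Count the vials and correct for counting efficiency. This gives disintegrations per minute (dpm), which can be compared with the specific radioactivity of the bicarbonate in the reaction.
7. Subtract the matching control without propionyl-CoA, and divide net dpm by dpm per nanomole of bicarbonate. Each carboxylation fixes one carbon, so the result is nanomoles of product.
8. Plot product against time, and divide the initial slope by the milligrams of protein in each counted portion. This puts different extracts on the same basis.
9. Repeat with half as much extract. The slope should halve if the assay is within its working range.

When fixation requires both substrates and is linear with time and protein, report the result in nanomoles per minute per milligram.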